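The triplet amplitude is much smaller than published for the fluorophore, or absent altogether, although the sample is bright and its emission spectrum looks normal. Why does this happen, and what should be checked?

The likeliest cause is too little excitation irradiance at the sample. Triplet amplitude depends on excitation rate and triplet lifetime, so a concentrated sample can look bright while each molecule is rarely excited. Measure the power after the objective, check the spot size and wavelength, and compare with the published irradiance in kW/cm². Then double the power in several steps. If the amplitude grows towards the published value, use more power or a tighter focus.

Next comes oxygen. Published values often refer to deoxygenated samples, whereas air limits triplet lifetimes in water to about 2 µs, and less in most organic solvents. Bubble with solvent-saturated argon for 15 to 20 minutes and remeasure tightly sealed. If little changes, try fresh dye in plain buffer, since Trolox, thiols and other additives can quench triplets.

The time window may also miss the relaxation. In FCS, fit from about 100 ns and cross-correlate two detectors to remove afterpulsing. With modulated excitation, normalise to pulses well below the triplet relaxation time and check the modulator's rise time.

To separate instrument from sample quickly, run rhodamine 110 or fluorescein in air-saturated buffer at around 100 kW/cm², if available. If that shows a clear triplet, reproduce the published solvent, buffer, pH and labelling state exactly, because each can change the amplitude. If your sample is tryptophan in unbuffered acid, a microsecond fluorescence rise, probably from light-driven protonation changes, can mask the triplet, so try 40 mM HEPES or Tris at the same pH to speed proton exchange.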